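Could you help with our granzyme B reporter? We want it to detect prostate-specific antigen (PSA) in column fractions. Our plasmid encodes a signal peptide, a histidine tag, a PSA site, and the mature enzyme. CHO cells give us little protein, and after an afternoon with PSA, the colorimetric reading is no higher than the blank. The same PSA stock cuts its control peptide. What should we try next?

Keep your site for now, and add trypsinogen's acidic, enterokinase-cleavable segment directly ahead of it. Although foreign to granzyme B, this segment can make the difference between undetectable and useful activity. Trying more sites in your present backbone could make every one look bad.

Encode the signal peptide, acidic segment, PSA site, and mature granzyme B, in that order, with cleavage falling immediately before the first mature residue. Move the tag to the C-terminus. Also build an identically tagged control without the segment, because the evidence is limited and does not separate the segment's effect from tag position in granzyme B.

For each version, measure both the protein recovered and the activity per milligram. Follow treated and untreated samples for at least a day, as granzyme B may need that long to plateau. Then divide treated Vmax by untreated Vmax to see how much signal you have over background. Verify processing by immunoblot and N-terminal sequencing.

Finally, test the other proteases in your fractions. Enterokinase would trigger this reporter, while serum inhibitors can block PSA.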